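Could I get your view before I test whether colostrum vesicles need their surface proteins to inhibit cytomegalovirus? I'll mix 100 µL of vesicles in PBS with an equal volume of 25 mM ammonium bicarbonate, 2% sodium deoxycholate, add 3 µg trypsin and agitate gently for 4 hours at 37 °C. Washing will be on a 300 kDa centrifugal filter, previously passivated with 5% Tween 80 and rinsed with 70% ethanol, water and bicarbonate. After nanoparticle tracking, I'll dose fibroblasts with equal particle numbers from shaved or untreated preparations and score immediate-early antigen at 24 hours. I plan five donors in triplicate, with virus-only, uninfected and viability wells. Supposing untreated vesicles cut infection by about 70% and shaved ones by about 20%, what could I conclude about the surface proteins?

Let's write down what the vesicles actually sit in. Mixing equal volumes gives us 1% deoxycholate, about 24 mM, well above its critical micelle concentration of roughly 2 to 6 mM. That is a concentration used to dissolve membranes, and we're applying it for four hours at 37 °C. We should expect extensive lysis, with trypsin reaching internal proteins as well as surface ones.

Now we follow the material onto the filter. Peptides, small RNAs and small lipid-detergent micelles can wash through, leaving resistant particles, aggregates and perhaps membranes that reassemble as the detergent falls. Nanoparticle tracking counts any of these that scatter enough light, so equal particle numbers won't give us equal numbers of intact vesicles. Healthy viability wells wouldn't reveal that problem either.

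We also have the washing itself, which could remove loosely associated inhibitors such as lactoferrin from only the treated arm. That could contribute, though membrane disruption is probably the larger effect.

So a fall from 70% to 20% would tell us that the combined detergent, trypsin and washing treatment removes most of the activity per particle. It wouldn't show that surface proteins are required. We should instead digest in PBS or isotonic buffer without deoxycholate, alongside a mock sample incubated and filtered identically without trypsin. We'd then confirm that a trypsin-sensitive surface epitope disappears while an internal marker such as TSG101 or syntenin stays protected. If those intact, shaved vesicles lose activity and the mock retains it, we can conclude that surface-exposed proteins contribute to inhibition.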